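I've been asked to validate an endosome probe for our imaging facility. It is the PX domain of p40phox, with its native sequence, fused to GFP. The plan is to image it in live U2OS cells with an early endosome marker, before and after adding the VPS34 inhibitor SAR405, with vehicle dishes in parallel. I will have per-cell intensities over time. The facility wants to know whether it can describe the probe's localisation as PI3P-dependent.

A PX domain leaving endosomes makes me think of TKS5. Its standard R42A/R93A mutant loses lipid binding and MT1-MMP association together. In cells overexpressing MT1-MMP, R93A alone abolishes recruitment, even though that domain still binds lipid strips. So when the evidence is a mutant's lost localisation, I need single mutants and partner assays before crediting the lipid.

Does that apply here? This probe has its native sequence, and the same protein is in both sets of dishes. What changes is the supply of PI3P. No mutation exists that could have removed a second function, so the ordinary interpretation holds.

Here is what I'll do.

1. I'll choose cells with comparable probe expression in both groups and keep the acquisition settings fixed.
2. I'll record a baseline, add SAR405 at 6 µM or the matching vehicle, and follow the cells for 15 minutes.
3. I'll segment endosomes from the marker channel, confirming that it still outlines them after treatment. A mask drawn from the probe would vanish along with the signal I want to measure.
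4. I'll measure background-subtracted probe intensity within those masks, since sorting cells into punctate and diffuse could miss a partial loss.
5. I'll divide each cell's final value by its baseline and compare inhibitor with vehicle. The vehicle dishes will show what handling and imaging do by themselves.

Could the probe also touch a protein on the endosome? It could, but that wouldn't alter the answer. Saying that localisation depends on PI3P doesn't claim that PI3P is the only input, and the facility hasn't asked for that stronger claim.

I don't need extra constructs or co-immunoprecipitations. I'll go ahead with the planned comparison, and if the probe leaves endosomes with inhibitor and stays with vehicle, I will list its localisation as PI3P-dependent.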